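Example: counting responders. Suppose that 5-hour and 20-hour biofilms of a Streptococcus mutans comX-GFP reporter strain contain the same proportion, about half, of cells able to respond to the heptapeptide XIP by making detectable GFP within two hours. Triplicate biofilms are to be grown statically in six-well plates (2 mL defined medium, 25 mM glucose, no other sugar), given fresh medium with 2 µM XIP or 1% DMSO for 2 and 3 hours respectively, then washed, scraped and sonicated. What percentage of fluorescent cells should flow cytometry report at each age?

XIP enters cells through the Opp permease and activates ComR, which switches on comX-GFP. Flow cytometry then scores the dispersed cells individually. Could the older biofilm shield some cells from the peptide? That would require penetration to take hours. Without sucrose, S. mutans makes little glucan matrix, and a seven-residue peptide should cross a film tens of micrometres thick in roughly seconds to minutes. The 2 mL of 2 µM XIP also provides a large reservoir against binding losses, so cells at both ages are exposed for nearly the whole incubation. Flow cytometry should therefore report about 50% fluorescent cells at both 5 and 20 hours, with the DMSO controls near zero.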